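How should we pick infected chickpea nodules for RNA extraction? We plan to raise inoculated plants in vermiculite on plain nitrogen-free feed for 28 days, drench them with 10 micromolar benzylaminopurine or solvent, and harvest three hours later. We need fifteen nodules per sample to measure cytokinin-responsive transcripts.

The obvious guide is a pink interior, and relying on a single sign in treated material does call for a moment's thought. If a treatment creates a second population with the same sign, you collect both and credit everything to the first. In chickpea, weeks of this cytokinin can produce pseudonodules that have pink centres and peripheral vascular bundles without any rhizobia. Infection then has to be read from stained cells.

That requires time for new organs to grow and colour, about three to four weeks. Your roots will meet the hormone for three hours. Every structure you harvest will have developed on an untreated plant, so the drench cannot have supplied any impostors.

Choose by colour as usual. Halve firm nodules with a clean blade, keep fifteen with pink interiors for each sample, and freeze them straight away in liquid nitrogen.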